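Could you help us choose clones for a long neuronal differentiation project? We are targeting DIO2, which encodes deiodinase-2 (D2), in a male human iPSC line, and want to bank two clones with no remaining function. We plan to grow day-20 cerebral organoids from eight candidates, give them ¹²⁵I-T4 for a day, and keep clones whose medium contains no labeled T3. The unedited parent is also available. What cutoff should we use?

No cutoff on medium is safe, because even the parent could pass as a knockout. Day-20 male iPSC-derived organoids from one protocol have active D2 without releasing detectable labeled T3. Select on sonicates instead.

1. Grow the parent and candidates in step. A five-day age gap can shift activity nearly threefold.
2. Wash and sonicate each on ice, measure protein, and purify outer-ring tracer on LH-20 the same day.
3. Establish the assay on the parent, using 0.5 µM T4 with 10 nM unlabeled T3. Try 200 µL reactions containing 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm for 1–3 hours at 37°C, then chromatograph.
4. Require linear formation, under 20% consumption, comparable labeled iodide and T3, and a peak well above tissue-free blanks. A marginal parental peak cannot reveal a loss, so in that case pilot 1–2 nM T4.
5. Run every clone at the same T4 concentration. Capacity equals 2 × net T3 fraction of counts × total pmol T4 ÷ (mg protein × hours).

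Bank two sequence-confirmed clones whose sonicates stay at blank level while the parent's is clearly active.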